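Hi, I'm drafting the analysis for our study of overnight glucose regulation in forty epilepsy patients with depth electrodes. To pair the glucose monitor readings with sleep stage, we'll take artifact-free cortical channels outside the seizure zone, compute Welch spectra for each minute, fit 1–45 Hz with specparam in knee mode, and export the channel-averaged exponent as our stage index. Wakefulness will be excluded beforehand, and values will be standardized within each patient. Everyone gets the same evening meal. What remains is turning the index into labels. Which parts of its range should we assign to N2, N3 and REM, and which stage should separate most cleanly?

Assigning ranges requires the exponent to order the stages consistently. Your channel selection limits epileptic contamination, and excluding wake removes one source of confusion with REM. The shared meal helps the glucose comparison but has no bearing on staging.

The tempting mapping is steepest for N3, intermediate for N2 and flattest for REM, since slow waves steepen a straight line fitted across the spectrum. In knee mode, however, the exponent describes the falloff above the bend, while the knee parameter absorbs much of the low-frequency shape. A REM spectrum that is flat at low frequencies and then drops sharply can therefore have an exponent as large as or larger than that of an N3 spectrum falling steadily from 1 Hz. Much of the stage difference can end up in the knee, which you are discarding.

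The two parameters also trade off during fitting. In N3 the knee may lie near or below your lower limit, where it is poorly constrained, while a high knee leaves little bandwidth for estimating the exponent. Averaging channels reduces noise but cannot remove these systematic effects. Standardizing preserves any overlap or reversal, and makes zero depend on each patient's mix of stages. Because N3 predominates early and REM late, the resulting errors could also track time since the meal and bias your glucose comparison.

I would therefore assign no part of this range to N2, N3 or REM, and would not expect any stage to separate reliably on it, as there is a real risk of merging or even reversing stages. Instead, score conventional 30-second epochs, using scalp EEG, EOG and chin EMG if available, or otherwise intracranial slow waves and spindles, and align those labels with the glucose readings. On that basis N3 should separate most cleanly, through its slow-wave activity. If you lack eye and muscle channels, treat the REM labels as provisional.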